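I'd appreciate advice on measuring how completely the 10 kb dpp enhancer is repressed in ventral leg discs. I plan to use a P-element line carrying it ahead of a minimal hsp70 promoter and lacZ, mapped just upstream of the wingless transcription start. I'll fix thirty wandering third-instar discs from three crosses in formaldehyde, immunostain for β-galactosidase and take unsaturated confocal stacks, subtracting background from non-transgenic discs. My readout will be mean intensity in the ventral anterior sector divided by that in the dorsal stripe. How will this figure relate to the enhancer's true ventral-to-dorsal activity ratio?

The ratio reports the dpp enhancer only if that enhancer is the sole driver of lacZ. A minimal hsp70 promoter in a P-element readily responds to neighbouring regulatory DNA, and an insertion just upstream of the wingless start is well placed to act as a wingless enhancer trap. In leg discs, wingless is expressed in the ventral anterior sector, exactly where repression is being measured.

The numerator would therefore contain residual dpp enhancer activity plus wingless-driven expression, while the dorsal denominator would gain little. Even captured expression at a fifth of the dorsal level would turn a true ratio of 0.05 into 0.25, and wingless traps can stain strongly enough to rival the stripe. Non-transgenic discs cannot correct this because they lack lacZ, and all three crosses share the insertion. Persistence of β-galactosidase could also add some signal from earlier expression, but is probably a smaller effect.

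The figure will most likely substantially overestimate the true ventral-to-dorsal ratio, making repression look incomplete or even absent. The measurement should instead use several independent insertions away from wingless, or a characterised neutral landing site with an enhancerless reporter as the control. Co-staining the present line for Wingless should show its ventral signal following the wingless wedge.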